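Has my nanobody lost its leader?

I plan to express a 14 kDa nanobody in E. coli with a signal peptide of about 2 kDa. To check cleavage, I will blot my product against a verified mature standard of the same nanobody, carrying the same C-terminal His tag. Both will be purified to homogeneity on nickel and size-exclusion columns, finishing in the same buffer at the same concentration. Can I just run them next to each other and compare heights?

Yes, neighbouring lanes will do the job.

That comparison becomes misleading when one lane contains whole-cell lysate and the other contains pure protein. The fimbrial subunit CfaB, for example, runs more slowly in E. coli lysate than when purified, which is easy to mistake for a retained leader. For a lysate sample, the appropriate reference is standard mixed into matching lysate that lacks the target.

Your product will have been through two columns and will be in the same buffer as the standard, at the same concentration. The cellular material is gone, and equal volumes will deliver equal salt and equal protein. None of those can produce an offset between your lanes.

1. Choose a gel that resolves small proteins, such as a 15% gel, since you need to distinguish about 14 kDa from about 16 kDa.
2. Take equal volumes of product and standard, using the amount you normally load for your anti-His antibody.
3. Mix each 1:1 with reducing 2x Laemmli buffer and heat both at 95 °C for five minutes.
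4. Load them in adjacent wells, with a low-range ladder alongside.
5. Run until the 10 to 20 kDa region is well spread, and transfer to a 0.2 µm membrane.
6. Block, probe for the His tag and take an unsaturated image. The tag is at the C terminus, so both precursor and mature protein carry it.
7. Compare the band centres directly. An uncleaved leader adds real mass, so precursor is expected about 2 kDa above the standard, and partial cleavage gives a doublet.

Run the blot as you proposed, and score a single band level with the standard as nanobody of the mature size.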